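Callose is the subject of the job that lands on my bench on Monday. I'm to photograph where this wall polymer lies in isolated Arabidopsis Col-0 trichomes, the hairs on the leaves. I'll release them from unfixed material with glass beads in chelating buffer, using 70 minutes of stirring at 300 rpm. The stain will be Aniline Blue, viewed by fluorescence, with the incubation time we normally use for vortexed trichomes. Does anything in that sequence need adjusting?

Gently stirred Col-0 trichomes take up colour slowly in Toluidine Blue O, the dye that shows acidic pectin as pink-purple. Most are still pale after five minutes, when most vortexed ones have coloured, and both kinds are stained after an hour. If I were using that dye, I would allow at least an hour so as not to mistake a slow stain for absent pectin.

But my dye is Aniline Blue, and the two have little in common here beyond the word "blue". Aniline Blue staining looks the same in stirred and vortexed Col-0 trichomes, and it requires no extra time after stirring. That observation stands whatever lies behind the delay with the pectin dye, so I have no need for a longer incubation or a trial run.

I'll prepare all the samples alike, stain for our normal time and use the usual fluorescence settings. Monday's sequence stays as written, and I'll read the callose pattern straight from those images.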